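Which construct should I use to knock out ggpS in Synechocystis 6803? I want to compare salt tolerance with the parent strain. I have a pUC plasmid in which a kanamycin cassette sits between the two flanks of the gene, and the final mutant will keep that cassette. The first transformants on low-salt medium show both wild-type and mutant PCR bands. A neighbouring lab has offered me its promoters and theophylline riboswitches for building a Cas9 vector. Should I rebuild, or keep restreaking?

Keep restreaking. Mixed bands are normal at this stage, because Synechocystis carries many chromosome copies and the first recombination event does not replace them all.

Promoter and riboswitch choice becomes critical when you rely on inducible Cas9 to make a markerless edit. There, leak kills transformants, while too little induced nuclease leaves wild-type copies behind, which is why strong Ptrc is paired with tight riboswitch B. Your mutant keeps its kanamycin cassette, however. The antibiotic already favours the replaced chromosomes, and you have no nuclease expression to balance.

Streak several independent colonies on low-salt BG-11, raising the kanamycin concentration over successive rounds. Test single colonies with flanking primers and with a pair inside the deleted region, using parental DNA as a positive control. Continue until the wild-type product is undetectable. Then grow the clones briefly without antibiotic and confirm that it does not return.

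A pUC plasmid does not replicate in this host, so you need no curing step. Once segregation is confirmed, go ahead with the salt comparison.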